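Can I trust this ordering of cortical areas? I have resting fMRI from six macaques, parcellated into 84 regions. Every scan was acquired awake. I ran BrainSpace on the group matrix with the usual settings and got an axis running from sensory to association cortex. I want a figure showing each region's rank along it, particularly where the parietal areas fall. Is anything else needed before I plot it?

You can go ahead with the usual settings.

They deserve suspicion when someone with an atlas as coarse as yours compares gradient range, the maximum minus the minimum, between states such as waking and anaesthesia. Keeping 10% of each row and using normalized angle can then miss a contraction, possibly through lost contrast. That job calls for planned runs with cosine similarity and with 50% and 90% density.

Your scans all come from one state, and your figure shows ranks. There is no difference between states to lose, and stretching or shrinking the axis would leave the ranks unchanged. The limited evidence favouring cosine for range comparisons does not show that it draws better maps.

Keep diffusion map embedding with sparsity 0.9, normalized angle and alpha 0.5. Inspect the eigenvalues to see that the first gradient is reasonably distinct from the second. Its sign is arbitrary, so orient it with sensory cortex at the low end. Then rank the 84 scores, plot them on the surface, and give the settings in the caption.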